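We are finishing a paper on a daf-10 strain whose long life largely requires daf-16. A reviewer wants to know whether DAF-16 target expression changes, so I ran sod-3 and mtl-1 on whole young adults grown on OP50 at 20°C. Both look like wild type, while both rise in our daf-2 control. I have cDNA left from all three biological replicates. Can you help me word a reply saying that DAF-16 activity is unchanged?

Hold that reply until you have measured genes that DAF-16 represses. Flat sod-3 and mtl-1 are expected in these animals, where most of the signature shared with daf-2 points downward.

Use your remaining cDNA for dod-24, dod-17, C32H11.4, ZK6.11, T19D12.4 and T24B8.5. Add sodh-1, which may rise, although that is less secure. Normalize to several reference genes and report mean −ΔΔCt for the repressed and induced groups separately. Repressed genes falling together to around half or less would fit activation.

The reviewer may object that these genes also answer to bacteria and DAF-12. Keep them and settle the point with crosses. On identical lawns, measure the effect of daf-10 in wild-type, daf-16 null and daf-12 null backgrounds, comparing each double with its single null. Claim DAF-16 dependence only where losing daf-16 weakens the change and a two-way ANOVA on ΔCt shows a significant interaction.

These markers come largely from one allele at one age. If yours stay flat, profile genome-wide before answering, and acknowledge that whole animals can mask local induction.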